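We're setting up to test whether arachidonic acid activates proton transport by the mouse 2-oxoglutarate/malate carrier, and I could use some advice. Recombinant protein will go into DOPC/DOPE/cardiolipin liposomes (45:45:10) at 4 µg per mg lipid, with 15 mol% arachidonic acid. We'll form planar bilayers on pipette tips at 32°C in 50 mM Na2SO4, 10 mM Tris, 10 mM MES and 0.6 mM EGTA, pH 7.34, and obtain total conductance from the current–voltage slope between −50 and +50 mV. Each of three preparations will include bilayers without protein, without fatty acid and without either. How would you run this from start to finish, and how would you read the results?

Activation should appear as conductance with carrier plus arachidonic acid that exceeds their separate contributions. Make all four liposome types in parallel, equilibrate at 32°C, form bilayers and confirm them by capacitance. Record several stable membranes per condition, fit the slopes and divide by membrane area. For each preparation, calculate both minus protein alone minus fatty acid alone plus bare lipid, and treat those three values as your replicates.

Could sodium or sulfate carry the current instead? Sodium outnumbers free protons roughly two million to one, but both salt ions cross intact bilayers extremely poorly, while fatty acid carries protons that the buffer continually replenishes. Your controls subtract ordinary leaks, so a salt pathway would have to require both protein and fatty acid. You can document selectivity on the same rig, since a 0.4-unit pH gradient shifts a proton current's reversal potential by about 24 mV.

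In this buffer, salt leakage is the unlikely explanation, and a reproducible excess conductance supports arachidonic acid activating carrier-mediated proton transport.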